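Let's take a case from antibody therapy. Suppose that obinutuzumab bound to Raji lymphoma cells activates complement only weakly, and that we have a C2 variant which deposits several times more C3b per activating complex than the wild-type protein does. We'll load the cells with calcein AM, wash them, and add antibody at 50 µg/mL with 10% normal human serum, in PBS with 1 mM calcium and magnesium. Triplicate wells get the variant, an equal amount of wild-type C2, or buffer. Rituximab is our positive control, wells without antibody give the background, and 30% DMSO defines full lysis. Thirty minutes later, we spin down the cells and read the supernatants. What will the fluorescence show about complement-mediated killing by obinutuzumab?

Let's follow the signal from antibody to dye. At 50 µg/mL, obinutuzumab should saturate CD20, but it recruits C1 poorly, so we get few convertases. If each now deposits several times more C3b, we build more C5 convertase and more membrane pores, and calcein escapes. Raji cells are fairly complement sensitive, and we have supplied the calcium and magnesium that the pathway needs.

We should ask whether the serum's own C2 will crowd out the variant. At 10% serum we have roughly 2 µg/mL, competing for the same C4b sites. A trace of variant would be swamped, but a comparable amount would take about half the sites, assuming similar binding. If it is four times as productive, that gives us roughly two and a half times the deposition. Our wild-type wells tell us how much comes from simply adding more C2.

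We might also wonder whether leaving out blood cells flatters the variant, since their Fc receptors could compete with C1q for bound antibody. To erase the gain, they would have to block most of the activating complexes, and they would cover only the patches where cells touch. Besides, the variant acts after C1 has bound, and all our arms lack those cells equally. Their absence might affect how the size of the benefit carries over to blood, but it cannot create the difference between variant and wild type.

So we expect obinutuzumab with buffer to give fluorescence modestly above background, wild-type C2 to add little, and the variant to give clearly more, moving towards the strong rituximab signal. We subtract the no-antibody background and express each value relative to the similarly corrected DMSO signal. The gain in lysis need not match the fold gain in C3b, but it will show that the variant enhances complement-mediated killing by obinutuzumab in serum.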